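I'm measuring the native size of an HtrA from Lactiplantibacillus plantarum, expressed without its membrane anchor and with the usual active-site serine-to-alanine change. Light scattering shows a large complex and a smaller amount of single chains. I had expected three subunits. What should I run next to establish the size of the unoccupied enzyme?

Most people would unfold the protein, wash away captured peptides and refold it. That cannot settle this, because replacing the serine may itself alter assembly, and the replacement survives refolding. Instead, express the same construct with its serine restored, which may well purify intact. Confirm its length and protease activity, then repeat the light scattering on both proteins at one concentration with no substrate. Report the wild-type value. Support for this effect is narrow, so the comparison matters. Drop the expectation of three subunits too, since a Gram-positive ectodomain can rest as one.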